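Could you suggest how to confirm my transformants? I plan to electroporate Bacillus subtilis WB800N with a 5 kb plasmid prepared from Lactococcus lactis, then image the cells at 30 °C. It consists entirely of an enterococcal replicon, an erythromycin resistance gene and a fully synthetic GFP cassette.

Reply: With any long-established strain, I ask what it carries besides its listed genotype, since hidden passengers get mistaken for experimental results. Mice sold with one retinal mutation, for instance, can carry a second that makes the first look far worse.

WB800N's passenger is a chromosomal pBR322 derivative containing bla, ColE1, part of tetA and a neo-disrupted cat. With ordinary shuttle vectors, it gives misleading backbone bands and a recombination route to resistance without free plasmid. But both depend on sequence shared with the vector, and none of your three components comes from that DNA.

The everyday method will therefore do. Select on erythromycin, restreak a few colonies, confirm them by PCR across the vector-cassette junction, and freeze the positives.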